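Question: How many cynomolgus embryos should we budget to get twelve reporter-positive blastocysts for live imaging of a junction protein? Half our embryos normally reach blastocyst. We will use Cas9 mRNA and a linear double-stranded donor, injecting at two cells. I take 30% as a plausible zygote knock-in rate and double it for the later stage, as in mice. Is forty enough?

Best answer: Your arithmetic contains a multiplier imported from a different species. The benefit of treating at a given stage depends on what the cells are doing then, and in another organism that benefit can shrink or reverse. Every number calculated from it inherits the error.

Your doubling points the wrong way. Even at an unchanged 30%, forty embryos would give six positive blastocysts, and you should expect fewer, leaving most of your imaging sessions empty.

In cynomolgus embryos, 2-cell injection is much less effective than zygote injection. Moving to four cells, towards genome activation, is worse again. The reason is unknown, and the size of the penalty at your locus is uncertain.

Schedule injection for when two pronuclei appear, checking from about six hours after sperm injection. On your assumptions, you need eighty zygotes, plus a margin for chance. Transient POLQ knockdown, which restrains a competing repair route, may reduce that: include CasRx mRNA at 100 ng/µl with three or four guides at 50 ng/µl each. Cut the budget only after it beats control guides across three or more split collections.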